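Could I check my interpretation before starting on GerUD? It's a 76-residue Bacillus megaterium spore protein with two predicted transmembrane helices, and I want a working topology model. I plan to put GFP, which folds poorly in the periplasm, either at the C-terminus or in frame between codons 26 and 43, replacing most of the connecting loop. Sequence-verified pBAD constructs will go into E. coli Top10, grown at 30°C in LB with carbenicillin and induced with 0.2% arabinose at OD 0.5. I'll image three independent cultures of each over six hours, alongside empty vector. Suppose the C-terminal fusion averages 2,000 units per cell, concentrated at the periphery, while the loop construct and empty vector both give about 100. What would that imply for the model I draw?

The dark loop construct is what catches my eye, because 100 units is just background. A periplasmic GFP would look like that, but so would a fusion that was degraded or never inserted, which is quite possible after replacing most of the loop of such a small protein. So how much does your model rest on it?

Not much, I think. The C-terminal fusion is twenty times background and peripheral, which indicates a membrane-associated protein with its C-terminus in the cytoplasm. Given two membrane-spanning helices, that alone puts the loop outside and the N-terminus inside. A cytoplasmic loop would require either an external C-terminus, which your bright fusion argues against, or a wrong helix prediction, which nothing here suggests.

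I'd therefore draw a hairpin with both termini in the cytoplasm and the loop, roughly residues 26 to 43, outside. In the spore, that means termini in the core and the loop on the outer face of the inner membrane. Label the C-terminal location as experimentally supported and the rest as inferred, with the dark fusion consistent with it.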